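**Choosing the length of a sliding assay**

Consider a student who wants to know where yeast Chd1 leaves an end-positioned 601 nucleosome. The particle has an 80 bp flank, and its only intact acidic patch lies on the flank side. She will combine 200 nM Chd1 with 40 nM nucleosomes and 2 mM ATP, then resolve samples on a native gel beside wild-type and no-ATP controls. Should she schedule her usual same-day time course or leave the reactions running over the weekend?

The same-day course is the appropriate choice.

A long incubation is useful when an early band may be mistaken for the final product. That happens with limiting Drosophila ACF on nucleosomes of this design. They can center early and move on toward an end only overnight or over days, so a short experiment stops while the reaction is unfinished. Human SNF2h in excess also carries such nucleosomes through the center.

The substrate alone does not decide the matter, however. This student is using yeast Chd1, at five enzyme molecules per nucleosome. Excess Chd1 centers these asymmetric particles, and an ordinary time course captures that outcome. There is no shortage of enzyme to prolong an intermediate. A weekend incubation would cost days and give the reaction time to age, which could itself shift bands.

She should take her normal series of samples, confirm that the no-ATP band stays at the starting position, and compare the product with the centered wild-type band. She can then report the position from the same-day gel.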